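It is easy to conclude that everyone forgets a little when adults search less successfully after a demonstration is hidden. Yet much of the average loss appears to come from a minority who, for unknown reasons, copy every demonstrated choice, failures included. They remember the locations perfectly.

Likewise, Cas9 guides can look inactive against a plasmid injected into zebrafish embryos, probably because unedited cytoplasmic copies dilute edited nuclear ones. In both cases, a large effect in one subset looks slight once the rest is counted in.

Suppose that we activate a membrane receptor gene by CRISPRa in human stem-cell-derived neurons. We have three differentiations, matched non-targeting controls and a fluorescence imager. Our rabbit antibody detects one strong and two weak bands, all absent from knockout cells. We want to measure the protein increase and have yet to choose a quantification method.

The bands correspond to the individual searchers or the plasmid pools. If only one rises, their total will understate activation. No fractionation is needed here, because the gel has already separated them.

Knockout validation does not guarantee that every band tracks increased expression. In mouse neurons, CRISPRa can raise the Immunogenes CB1 antibody's faint 45 kDa band two- to fivefold without moving its dominant 33 kDa band. Reports from other labs are mixed, and our receptor may behave differently, so check as follows.

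1. Determine each band's linear range with diluted lysate.
2. In a pilot, compare each normalized band with its own control, without assuming which will respond.
3. Fix the primary band and confirm it in independent differentiations.
4. Report all three bands, and corroborate with a second antibody.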